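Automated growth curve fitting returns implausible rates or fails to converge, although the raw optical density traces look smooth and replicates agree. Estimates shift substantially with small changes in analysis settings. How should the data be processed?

The likeliest problem is baseline handling, because logarithms of near-zero readings turn tiny blank errors into huge slopes. The model may also be fitting phases it cannot describe.

- Subtract measured medium blanks and plot ln(OD) against time in hours.
- Keep readings above noise and within the linear range, typically corrected OD 0.02 to 0.3.
- Fit the steepest sustained straight section, spanning at least five points and ideally two doublings. Its slope is the specific growth rate.
- If you need a full logistic or Gompertz fit, trim any decline or second growth phase, and supply starting values and bounds from the data.

Apply identical rules to every well, then vary the cutoffs slightly. If rates still shift by more than about 10%, repeat with a smaller, exponentially growing inoculum and more frequent readings.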